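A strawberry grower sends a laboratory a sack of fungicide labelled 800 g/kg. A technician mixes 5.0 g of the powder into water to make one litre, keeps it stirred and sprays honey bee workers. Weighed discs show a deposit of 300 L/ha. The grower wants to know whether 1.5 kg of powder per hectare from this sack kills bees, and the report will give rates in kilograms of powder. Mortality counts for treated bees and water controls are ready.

**1. When would an inaccurate label distort a spray test?**

It would do so when rates are expressed as active ingredient, because every dose calculated from the label inherits its error. The pack should then be assayed.

**2. Does that apply here?**

It does not. The question concerns the mass of powder from this same sack, so the stated 800 g/kg never enters the calculation.

**3. How should the technician proceed?**

Calculate as usual: 5.0 g/L × 300 L/ha gives 1.5 kg of product per hectare. Compare treated and control mortality and report the result at that rate.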